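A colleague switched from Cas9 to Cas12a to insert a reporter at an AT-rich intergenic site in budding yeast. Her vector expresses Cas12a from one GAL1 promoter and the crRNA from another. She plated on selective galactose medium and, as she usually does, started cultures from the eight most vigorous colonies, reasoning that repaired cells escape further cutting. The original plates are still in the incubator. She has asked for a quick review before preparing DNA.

The picking should be redone before she spends time on DNA preparations. Changing the nuclease leaves the important feature in place, which is a pair of GAL1 promoters able to recombine. Rearranged plasmids probably still support growth under selection but no longer edit, whereas intact ones slow their hosts through nuclease production and break repair. Choosing for vigor therefore enriches for failures, however harmless the insertion site.

She should return to the plates on day four or five and collect about ten small colonies that stand well apart, noting the size of each. Her eight existing cultures can serve as the large class. Both sets need PCR with primers flanking the donor's homology regions, followed by sequencing of unambiguous positives. The gap between classes may differ among constructs, so she should tally them separately. Negative results from the vigorous set alone would be no reason to abandon Cas12a or this crRNA.

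After plasmid removal, a good clone should match the parent's growth. If it remains slow, she should suspect a petite mutation or an effect of the insert.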